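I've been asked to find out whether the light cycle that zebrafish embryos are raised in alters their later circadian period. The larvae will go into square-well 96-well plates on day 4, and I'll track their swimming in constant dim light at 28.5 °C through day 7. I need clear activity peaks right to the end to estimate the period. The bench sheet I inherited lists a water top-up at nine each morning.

That top-up worries me. Salt would build all day and then fall suddenly, and my visit could itself become a timing cue. I'll fill to rim level, dry the rims, and press clear qPCR film around each well, leaving it untouched until the end. Suffocation was my first fear, but larvae this age evidently cope. Bubbles can mislead the tracker, so I'll load extras and discard those wells. Activity reportedly holds up longer this way, perhaps because salinity stays steady, though that's untested. If rhythms fade, I'll compare sealed and refilled siblings.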